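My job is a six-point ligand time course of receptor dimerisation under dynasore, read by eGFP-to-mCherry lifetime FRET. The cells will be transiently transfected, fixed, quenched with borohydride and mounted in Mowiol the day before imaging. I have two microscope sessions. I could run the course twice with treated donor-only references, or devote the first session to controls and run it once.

I would be comparing samples that differ in their ingredients while reading them as though only one ingredient were visible. Anything else active at those wavelengths gets booked to the target. Bacterial spores lacking dipicolinic acid can seem to have plenty, because unidentified material absorbs the same ultraviolet light. For me the extra ingredient is dynasore, and the misread quantity is eGFP's lifetime. Since the drug's emission happens to be short-lived, my raw lifetimes could suggest strong dimerisation at every time point, and a repeat would agree.

I can't count on processing to help. Dynasore glows green and red and can persist in the mountant after fixing, permeabilising, reducing and rinsing, making 2.0 ns look like 0.7. Nor will treated references rescue me: transient expression gives each cell its own ratio of drug to donor light. The evidence on size is narrow, so I need my own blanks.

Controls come first, then. I'll mount cell-free, untransfected and donor-only wells with drug or vehicle, wait the same day, and examine unmasked images in both channels. Unless the bias is well below my expected effect, I'll move to knockdown. In session two I'll also record acceptor anisotropy, and distrust any lifetime drop accompanied by a rise.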